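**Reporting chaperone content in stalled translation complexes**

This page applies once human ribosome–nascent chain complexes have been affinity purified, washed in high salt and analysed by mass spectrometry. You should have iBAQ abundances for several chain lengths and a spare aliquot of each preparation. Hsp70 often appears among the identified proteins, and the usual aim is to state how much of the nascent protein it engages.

1. Express abundances relative to the 60S protein average, and inspect the 40S proteins. Salt can remove that subunit and may open new Hsp70 sites, so surviving chaperone is not automatically a lower bound.
2. Compare lengths, because unchanging Hsp70 suggests a shared partner.
3. Map crosslinks in the spare aliquots, because abundance cannot show location. Confirm that the chain forms detectable links.
4. Record constant Hsp70 with exclusively ribosomal contacts as likely background, which leaves cellular engagement unresolved. Claim chain binding when length dependence and direct contacts agree.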